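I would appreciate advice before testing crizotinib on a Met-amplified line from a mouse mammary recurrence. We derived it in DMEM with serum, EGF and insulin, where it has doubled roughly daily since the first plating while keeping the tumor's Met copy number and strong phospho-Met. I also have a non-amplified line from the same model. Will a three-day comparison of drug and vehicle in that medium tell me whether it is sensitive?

Yes, it will. That design misleads when amplified cells still require hepatocyte growth factor (HGF) and barely divide on serum, EGF and insulin, leaving the drug little to suppress. Such cells need HGF from derivation onward and testing in both media. Yours have always grown briskly with active Met and stable amplification, so they are not starved of ligand. Keep your medium, since extra HGF might blunt the response.

Seed both lines in replicate, allowing room for three doublings, and take a baseline count after attachment. Apply 500 nM crizotinib or an equal amount of solvent. Count again on day three and compare doublings, calculated as log2(day-three count/baseline count). Blot companion wells to confirm that phospho-Met drops.

Slower growth in the amplified line, with little change in the other, supports Met dependence. Unchanged growth despite suppressed phospho-Met indicates real insensitivity under these conditions.

Findings on HGF requirements are limited and inconsistent between groups, so check each future line afresh, and confirm that this run's controls keep their usual pace.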